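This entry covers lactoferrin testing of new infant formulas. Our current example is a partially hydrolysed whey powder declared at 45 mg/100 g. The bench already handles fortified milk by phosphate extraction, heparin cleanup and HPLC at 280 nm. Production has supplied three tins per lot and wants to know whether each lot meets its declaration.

1. Spike the new powder at 25, 50 and 100 mg/100 g. Success with milk may not transfer: laboratories get very different recoveries from partially hydrolysed formula, and the explanation remains untested.
2. Extract spiked and unspiked portions twice in warm 0.2 M phosphate, pH 8, which is often enough. Pool each portion's extracts and assay them.
3. Work out 100 × (spiked result − unspiked result) / amount added, because calibration cannot reveal protein lost before injection.
4. Below 90%, change to fresh phosphate containing 2 M urea to loosen matrix interactions, 80 mM NaCl to curb nonspecific binding, 4 mM EDTA to sequester calcium, and 0.16% Tween 20, which probably limits hydrophobic association. Include everything, as the combination works best and heparin still binds.
5. Set this buffer to pH 6.0 last, because it recovers less at 7 or 8. Consider two or three extractions, as this powder is under 100 mg/100 g.
6. Spike again before judging lots, since evidence for the additives is narrow. Results cover only heparin-binding protein.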